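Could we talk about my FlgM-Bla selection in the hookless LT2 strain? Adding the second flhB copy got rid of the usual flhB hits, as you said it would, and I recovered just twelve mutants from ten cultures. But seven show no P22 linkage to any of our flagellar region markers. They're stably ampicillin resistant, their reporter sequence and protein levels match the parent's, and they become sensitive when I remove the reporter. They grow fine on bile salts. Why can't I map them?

They are probably prl alleles of secY, which lies beyond P22 reach of your flagellar markers. These let Sec export proteins without a signal peptide, so unchanged FlgM-Bla reaches the periplasm. They are rare, but can be a large share of survivors once flhB mutants are masked. Normal bile resistance and reporter levels argue against envelope leakage and overexpression.

Sequence secY from all seven, or test linkage to a nearby marker, and introduce a fliP, fliF or flhA deletion. Sec mutants will stay resistant and can be set aside.

Loss of resistance means that export is still flagellar, so consider another regulator, or a flagellar gene too far from your markers, since P22 carries only about 44 kb. Losing flk alone is unlikely to switch a hookless strain. Check the added flhB copy too, as a dominant allele there could also appear unlinked. Sequencing any unexplained genomes alongside the parent will be quickest, with a random Tn10dTc pool as the fallback for finding linkage.

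Your other five are more promising. If they link to the fliE to fliR region, sequence fliQ, fliP, fliR and fliK. In strains lacking Flk, a partly defective export pore can let FliK trigger the switch without a hook, probably by slowing its passage. Deleting fliK or restoring flk should make such mutants sensitive.

When selecting again, screen out Sec mutants early, and use more independent cultures because the remaining classes will be rarer. If one recessive allele keeps recurring, duplicate that gene too.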